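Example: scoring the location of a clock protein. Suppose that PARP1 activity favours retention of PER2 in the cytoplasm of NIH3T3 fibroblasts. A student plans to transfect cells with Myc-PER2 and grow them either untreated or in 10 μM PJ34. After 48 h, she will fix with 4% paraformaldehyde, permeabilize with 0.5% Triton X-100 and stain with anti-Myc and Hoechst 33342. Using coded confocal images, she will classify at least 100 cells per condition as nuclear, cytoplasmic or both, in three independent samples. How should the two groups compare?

If PARP1 activity helps hold PER2 in the cytoplasm, inhibiting it should let more PER2 accumulate in the nucleus. The prediction then depends on the drug working and on the scoring being able to show a shift.

Could PJ34 fail to inhibit the enzyme? It enters cells readily and inhibits purified PARP1 at roughly tens of nanomolar, so 10 µM is several hundred times higher. Competition with cellular NAD+ reduces that margin, but low micromolar concentrations ordinarily suppress poly(ADP-ribose) synthesis well. Failure would require the cells to exclude or destroy most of the drug, and there is no particular reason to expect that of NIH3T3 cells.

The dose raises the opposite concern too, since PJ34 also inhibits PARP2 and can affect some kinases and cell division over 48 h. That limits how firmly a shift alone could be assigned to PARP1. To overturn your prediction, however, those actions would have to push PER2 the other way about as strongly, and nothing here suggests that they would.

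Overexpressed PER2 also varies in location with expression level and the supply of partners such as CRY. Both groups receive the same construct, though, and scoring a hundred or more cells averages over that variation and over clock phase. It may soften the contrast but is unlikely to reverse it. Paraformaldehyde fixation before Triton should preserve both the nuclear and cytoplasmic pools.

On your supposition, the PJ34 group should have a larger proportion of cells with nuclear PER2 and a smaller proportion with purely cytoplasmic PER2 than the untreated group. The mixed category could move either way, because it gains cells from the cytoplasmic class and loses them to the nuclear class. She should expect a shift in the distribution, with all three patterns still present, and her plan is suitable for detecting it.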